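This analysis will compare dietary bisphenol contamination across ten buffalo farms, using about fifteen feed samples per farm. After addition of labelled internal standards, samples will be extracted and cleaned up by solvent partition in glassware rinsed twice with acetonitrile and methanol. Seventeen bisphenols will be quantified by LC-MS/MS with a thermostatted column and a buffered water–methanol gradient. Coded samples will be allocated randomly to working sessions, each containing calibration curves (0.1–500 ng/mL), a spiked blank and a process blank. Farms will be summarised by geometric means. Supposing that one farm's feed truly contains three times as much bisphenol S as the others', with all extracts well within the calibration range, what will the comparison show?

With about 150 samples, the work will span several sessions, between which solvent batch, analyst or room temperature may change. To create or conceal a threefold difference, such changes would have to be large, escape correction and fall mainly on one farm's samples. Random allocation spreads each farm across sessions, so any shift is shared. Labelled standards added before extraction correct for variation in recovery and instrument response, each session has its own calibration, and the spiked and process blanks would reveal a failed extraction or contaminated reagent.

What remains is a little extra scatter. As a rough illustration, if feed samples within a farm vary with a geometric standard deviation of two, adding 15% analytical variation raises the standard deviation of the natural logarithms only from 0.69 to 0.71. A threefold difference is 1.10 on that scale, nearly six times the standard error for comparing fifteen samples with the remaining 135. Session effects are therefore too small to alter the reading.

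The comparison will show the affected farm with a geometric mean bisphenol S concentration about three times that of the others, which will cluster around a lower level. Under the scatter assumed above, an observed ratio of three would carry a 95% confidence interval of roughly 2.1 to 4.4. The ratio will be reported with its interval and read as a real difference in the contamination of that farm's feed.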